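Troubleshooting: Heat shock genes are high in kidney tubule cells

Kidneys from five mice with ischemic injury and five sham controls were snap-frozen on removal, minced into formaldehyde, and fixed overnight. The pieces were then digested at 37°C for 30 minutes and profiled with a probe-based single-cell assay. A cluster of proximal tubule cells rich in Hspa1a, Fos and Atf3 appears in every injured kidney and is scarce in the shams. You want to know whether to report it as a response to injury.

These genes deserve suspicion when living cells are dissociated, because the cells respond by making new RNA. That can happen even on ice, and separating it from native expression then calls for 4-thiouridine labeling with an intact control. Here, however, the tissue was frozen and fixed before it met the enzyme. Fixed cells cannot transcribe, so the digest could not have induced these genes. Proceed with the standard analysis.

1. Apply your usual filters for low-quality cells and doublets, and confirm that the cluster carries proximal tubule markers.
2. Sum the proximal tubule counts within each mouse, so that the animal is the unit of replication.
3. Compare injured and sham mice with DESeq2 or edgeR, controlling the false discovery rate.
4. Calculate the cluster's share of tubule cells in each mouse and compare the groups.

If the difference holds across animals, report it as an injury response. Keep the stress genes in the matrix, since regressing them out would remove the biology you set out to measure.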